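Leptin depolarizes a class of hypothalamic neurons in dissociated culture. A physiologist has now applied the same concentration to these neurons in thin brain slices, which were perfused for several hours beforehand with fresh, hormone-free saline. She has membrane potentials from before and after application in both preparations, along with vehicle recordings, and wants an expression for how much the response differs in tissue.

Subtract each baseline and compare the responses directly. The justification follows from what an added dose does.

Write the potential as V = V₀ + E·f(c), where V₀ is the unmodulated potential, E is the maximal effect, and f rises from zero to one with concentration c. If tissue supplies a background concentration a, a dose d produces

ΔV = E[f(a + d) − f(a)].

When local release brings f(a) near one, as can happen with nitric oxide, ΔV approaches zero however large E is. One must then suppress production and repeat the dose.

Leptin, however, reaches the brain from fat through the blood. These slices are cut off from that supply and thoroughly washed, so a is effectively zero. The expression reduces to ΔV = E·f(d), just as in culture, and no suppression step is needed.

Calculate ΔV between spikes at matched times, subtract each preparation's mean vehicle change, and report

D = mean ΔV(slice) − mean ΔV(culture)

with its confidence interval. A difference could reflect peptide access, synaptic input, or changes caused by culturing.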